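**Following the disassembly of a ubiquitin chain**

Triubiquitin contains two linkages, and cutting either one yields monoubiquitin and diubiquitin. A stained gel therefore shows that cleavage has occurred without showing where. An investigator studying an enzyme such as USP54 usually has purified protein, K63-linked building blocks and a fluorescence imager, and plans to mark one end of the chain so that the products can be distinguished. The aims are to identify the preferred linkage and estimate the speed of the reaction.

The most consequential decision is the choice of dye. FlAsH on a tetracysteine tag is convenient, but it impairs USP54 and makes cleavage appear too slow. An investigator who responds by adding enzyme obtains a convincing gel with the error still in it. No correction factor is established. FlAsH binds thiols and might disturb the catalytic cysteine or zinc sites, but this is unproven. Whether free or bound dye is responsible is also unknown, so desalting is not a dependable remedy. Use TAMRA–maleimide for USP54, and test FlAsH before trusting it with other deubiquitinases.

**Assembly.** Replace the final glycine of an acceptor ubiquitin with a short tail bearing one cysteine, which confines it to the proximal position. Incubate a tenfold excess with 180 µM K63 diubiquitin, E1, UBE2N/UBE2V1 and Mg-ATP at 37 °C. When the diubiquitin is exhausted, recover the trimer by cation exchange.

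**Labeling.** Treat the trimer with 1.1 equivalents of TAMRA–maleimide for one hour at room temperature in PBS containing 1 mM TCEP. Quenching with 5 mM DTT is followed by dialysis and size exclusion.

**Validation.** Establish the enzyme concentration on unlabeled chains, then compare both substrates by Coomassie under the same conditions. If the labeled one lags, examine tagged chains lacking dye and unlabeled chains with free dye added.

**Measurement.** Suitable starting conditions are 3 µM chains and 300 nM USP54 at room temperature in PBS with 5 mM DTT. Collect samples between 1 and 60 minutes, including some at low conversion. Resolve them on a 4–12% Bis-Tris gel and record fluorescence before staining.

**Interpretation.** An early fluorescent monomer, as expected for USP54, places the cut beside the proximal ubiquitin. An early fluorescent dimer places it at the distal linkage. Diubiquitin accumulates because it is cleaved more slowly. Fitting the surviving trimer fraction to exp(−k_obs·t) yields an apparent rate.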